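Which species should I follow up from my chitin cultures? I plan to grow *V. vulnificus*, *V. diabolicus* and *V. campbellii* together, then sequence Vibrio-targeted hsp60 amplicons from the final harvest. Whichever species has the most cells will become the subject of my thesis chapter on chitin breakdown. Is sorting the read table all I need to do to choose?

Sorting could select a minority species. In cultured mixtures, *V. vulnificus* at a tenth of the cells gives slightly over a fifth of the reads, while *V. diabolicus* comes out severalfold low. Don't just halve the former: its second hsp60 copy is only a possible contributor.

Your protocol may behave differently, so put replicated even and uneven blends of counted cells through your own extraction and PCR, and compare reads with counts. Until those support a conversion, report read shares, flag *V. vulnificus* as possibly overestimated, and postpone choosing your species.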